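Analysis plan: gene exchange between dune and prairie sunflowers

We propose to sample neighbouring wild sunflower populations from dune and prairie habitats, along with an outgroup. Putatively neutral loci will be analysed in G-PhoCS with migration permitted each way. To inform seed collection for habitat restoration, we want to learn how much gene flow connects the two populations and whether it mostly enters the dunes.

We will compare three runs with separate seeds, converting each direction in each run to effective migrants per generation (Nm = mutation-scaled migration rate × recipient θ / 4). Above an Nm of roughly 1, runs give conflicting amounts and directions in Heliconius butterflies and simulated populations. That is unproven for sunflowers, so replication is our starting check. Consistent low estimates will be reported normally. High estimates must be consistent and also backed by matched simulations that detect one-way flow and keep equal flow equal. Otherwise, we will describe gene flow as high without assigning a precise rate or direction.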